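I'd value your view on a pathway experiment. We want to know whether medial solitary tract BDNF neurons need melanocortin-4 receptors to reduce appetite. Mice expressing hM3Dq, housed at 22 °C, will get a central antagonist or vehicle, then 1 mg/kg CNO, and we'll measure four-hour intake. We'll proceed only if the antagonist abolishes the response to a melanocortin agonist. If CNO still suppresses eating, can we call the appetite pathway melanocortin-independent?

Incomplete blockade is what most referees would raise, and your agonist challenge addresses it.

I'm more troubled by testing whether one route is necessary while driving its source very hard. Intense activation can open a second, less specific route to the same endpoint. Blocking the first then appears to do nothing, even if it carries the whole effect at moderate activity.

For these neurons, the second route is probably torpor. At 1 mg/kg CNO they can reduce body temperature and energy expenditure, and a mouse in that condition eats little anyway. I don't know whether either response needs melanocortin receptors. But if the appetite effect does and the general suppression doesn't, you would see exactly the result you describe and discard a real connection. You could conclude only that eating still falls at this dose under blockade, with torpor-like suppression not excluded.

Do the blockade at a dose where the feeding effect stands alone. First put the mice in calorimetry cages for three days of acclimation and three of baseline, then compare vehicle with 0.03, 0.1, 0.3 and 1 mg/kg. Check temperature before dosing and at 2 and 24 hours, and look through hourly expenditure for transient dips. Take the lowest dose that reduces intake while preserving both, which should be near 0.03 mg/kg. Test the antagonist against that dose, confirming that temperature and expenditure also hold when the two drugs are combined.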